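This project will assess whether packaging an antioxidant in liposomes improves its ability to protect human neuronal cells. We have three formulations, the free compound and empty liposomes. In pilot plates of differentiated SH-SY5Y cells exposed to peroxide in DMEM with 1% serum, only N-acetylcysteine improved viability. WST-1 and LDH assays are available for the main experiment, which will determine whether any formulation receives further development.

**Rationale.** Medium will be a planned factor. Simply enlarging the pilot could reject every formulation because low-serum DMEM can obscure protection. The N-acetylcysteine response does not exclude this possibility, since it occurs in both of the media below.

**Design.** Following six days in 10 µM retinoic acid, cultures will be allocated to high-glucose DMEM with 1% serum or to serum-free, phenol red-free Neurobasal-A with antibiotics and 0.4% antioxidant-free B27. Treatment will begin one day later. Should resources allow only one arm, we will retain Neurobasal.

**Calibration.** Peroxide will be titrated per arm, anticipating greater sensitivity in Neurobasal. The primary comparison will use matched injury so that room for rescue is comparable. Toxicity limits for each preparation will be set in differentiated cells, separately by medium.

**Exposure.** Preparations will be added simultaneously with peroxide for 24 hours, at finely spaced doses to catch narrow protective windows. Every plate will carry empty liposomes, 1 mM N-acetylcysteine and 5 µM carnosic acid, the last serving as a medium-sensitive control. Both WST-1 and LDH will have cell-free interference checks.

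**Analysis.** Percent protection will equal 100 × (preparation with peroxide − peroxide alone) / (vehicle − peroxide alone), using controls from the same medium. Confidence intervals will come from independent cultures. Formulations will be compared with free compound within each arm. Any claim of medium dependence will require a preparation-by-medium interaction test.

**Decisions.** No formulation will be dropped on DMEM data alone. Those negatives will be reported with their medium and injury level. Failure of carnosic acid in Neurobasal will suspend interpretation until its stock and the peroxide injury have been checked.

**Limitations.** The supporting evidence is confined to one laboratory and one compound, and may not extend to liposomes. Because basal medium, serum and supplement change together, we cannot assign a cause. We will make no claims about other insults or efficacy in animals.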